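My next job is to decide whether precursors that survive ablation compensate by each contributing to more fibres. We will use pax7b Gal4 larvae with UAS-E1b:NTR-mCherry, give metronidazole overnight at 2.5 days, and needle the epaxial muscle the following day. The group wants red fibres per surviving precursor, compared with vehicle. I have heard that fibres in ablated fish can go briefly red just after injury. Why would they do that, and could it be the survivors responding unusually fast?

The brief reddening is known from bench experience, but its cause is not settled. Injured fibres might take up mCherry released by dying cells. Alternatively, drug-damaged precursors or their fragments might merge with fibres. It appears only when ablated larvae are wounded, which fits either idea. In neither case does a short spell of redness show that a precursor survived or made a lasting repair.

That matters for my ratio. Transient fibres would add to the numerator only in the treated group, where the denominator is small, and so could create the very compensation I am looking for. Their number and duration are unknown, so I have to identify them individually.

First, I will collect 3D stacks of the same somites in both groups before injury, roughly two hours after it, and on each of the next two days, holding the settings constant. The starting stack lets me set aside superficial fibres that are red already.

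Second, I will build the numerator from fibres that acquire enduring label after the first few hours, taking the normal schedule from vehicle fish. Early fibres that fade go in a separate tally. Should early label stay, or occur in vehicle fish too, I will try ten-minute imaging to look for a mononucleate cell merging as the colour spreads, since true fusion takes only minutes to fill a fibre.

Third, my denominator will be intact red mononucleate precursors in those somites before wounding, leaving out fast-moving phagocytes with red debris. I expect a minority to survive. I will check coverage with another reporter under the same driver, because the transgene can miss cells and my ratio describes only labelled ones.

Finally, I will calculate each larva's ratio with and without the exclusions, as their effect on accuracy is unknown. I can do all this without settling the mechanism. I will argue for compensation only if new, lasting fibres per survivor exceed the vehicle value at two days.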